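Checks that share a weak point can all pass while all being wrong.

In optical scans of the eye, collagen can alter the light's polarization so that the detector misses it, and intact tissue looks like a gap. Further slices and viewing planes can show the same gap, because they all rely on that detector.

In drug formulation, milling a fragile compound with a carrier can lose much of it, probably through heat and shear. Thermal, diffraction and infrared tests may still indicate success, since none establishes how much intact drug remains. In both cases, it takes a different kind of measurement to expose the error.

Users of our imaging core should bear this in mind with requests like the following.

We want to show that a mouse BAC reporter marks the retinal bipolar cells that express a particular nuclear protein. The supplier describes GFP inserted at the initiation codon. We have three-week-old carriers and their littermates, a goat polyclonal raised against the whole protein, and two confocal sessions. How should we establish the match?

The obvious choice, co-staining, assumes that the second signal can fail independently of the first. Otherwise it merely repeats it, like another slice from the same scanner. And just as the powder tests cannot tell loss from success, this antibody might not tell reporter from native protein. Misplaced GFP would then be certified as faithful.

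Such constructs can retain a short native stretch fused in frame to GFP, so we advise checking before counting. Spend your first session comparing carriers with noncarriers in single planes. Be suspicious if the stain fills the cytoplasm along with GFP, and raise the gain to find dimmer native nuclei. Sequence the actual junction, and test any fusion by staining cells that express it. If the antibody binds, use your second session to compare each population with a separate bipolar marker, staining native protein only in noncarriers.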